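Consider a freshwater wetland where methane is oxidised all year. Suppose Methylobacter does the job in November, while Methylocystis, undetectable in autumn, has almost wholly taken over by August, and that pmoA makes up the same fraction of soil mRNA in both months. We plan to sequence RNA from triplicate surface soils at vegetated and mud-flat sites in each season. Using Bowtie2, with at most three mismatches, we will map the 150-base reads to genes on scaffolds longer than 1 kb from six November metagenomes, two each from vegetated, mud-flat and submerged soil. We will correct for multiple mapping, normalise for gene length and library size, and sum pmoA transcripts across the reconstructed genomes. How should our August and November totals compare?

Using one reference for both seasons only cancels mapping losses if it represents both communities equally well. Yours comes entirely from November, when Methylobacter is abundant and should assemble. Methylocystis is undetectable then, so it is very unlikely to yield pmoA on scaffolds longer than 1 kb, however many habitats you sample in that month.

Could its August transcripts map to Methylobacter pmoA instead? Three mismatches in 150 bases demands 98% identity. These genera belong to different proteobacterial classes, and their pmoA sequences differ by roughly a quarter or more, meaning dozens of mismatches in a typical read. Essentially none will align. Correcting for multiple mapping and gene length cannot recover them, and normalising to total library size leaves them in the denominator while omitting them from the numerator. Dividing by mapped reads might change the size of the gap, but would not restore the missing pmoA.

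Your August total should therefore come out far below November's at both vegetated and mud-flat sites, even though the true pmoA fraction is unchanged. It will mostly measure the remaining Methylobacter: if that supplies 5% of August pmoA transcripts, you would see roughly a twentyfold drop, easily mistaken for a summer collapse in methane oxidation. To recover the similar totals you should be seeing, add August metagenomes or assembled August transcripts to the reference, or search all mRNA reads against a broad PmoA protein database, separating out the related AmoA. Searching the unmapped August reads should reveal the missing Methylocystis directly.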